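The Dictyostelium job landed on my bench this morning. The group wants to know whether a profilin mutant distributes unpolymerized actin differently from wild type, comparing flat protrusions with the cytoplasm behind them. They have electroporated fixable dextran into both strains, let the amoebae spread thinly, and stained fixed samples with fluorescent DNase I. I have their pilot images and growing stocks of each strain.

Before comparing strains, I need to know how much staining in each region survives the removal of soluble actin. DNase I binds pointed ends and mitochondria too, and a mutant with altered filaments could look like a mutant with altered monomer. Preblocking the probe with G-actin won't help, because that suppresses binding to ends and monomers alike.

So each strain needs two sister samples, roughly a dozen cells apiece, repeated on separate cultures. I'll fix one dextran-loaded sample in formaldehyde before permeabilizing it. I'll extract the other live for 3–5 minutes, wash it once, and only then fix it. The extraction mix is 100 mM PIPES (pH 6.9), 1% Triton X-100, 4% PEG 35,000, 5 mM each of EGTA and MgCl2, and 10 µM each of phalloidin and taxol. I must check that its osmolarity suits amoebae. Everything gets stained at 5 µg/mL DNase I and imaged at one setting, with background subtracted and nuclei excluded because of their DNA.

For fixed-first cells, I'll mask pixels lacking dextran, calculate R = DNase I/dextran, and take E = R(protrusion)/R(interior). Then, separately for each strain and region, I'll calculate f = mean DNase I after live extraction/mean DNase I after fixing first. Extracted cells have no dextran left to divide by.

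Those fractions go next to every E. More residual in the interior would mean I'm probably underestimating enrichment, and more in protrusions would make enrichment suspect. Growth cones seem to behave the first way, but that is a weak guide to amoebae.

I'll add R × (1 − f), resampling both groups for intervals, and keep the original ratios visible. That adjustment hasn't been validated, and it presumes that extraction removes every monomer and spares other sites.

Two checks remain. Dextran loss should be even when I image a fixed cell before and after permeabilization. Jasplakinolide, at 500 nM for six minutes, should level a turnover-driven gradient, provided it enters these cells. My answer will be relative and won't reveal how much actin can assemble.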